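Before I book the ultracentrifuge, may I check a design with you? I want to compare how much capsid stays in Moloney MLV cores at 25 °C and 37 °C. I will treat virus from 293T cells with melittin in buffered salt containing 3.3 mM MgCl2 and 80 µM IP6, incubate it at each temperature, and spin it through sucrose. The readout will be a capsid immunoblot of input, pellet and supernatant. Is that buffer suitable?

Most people would start with IP6 buffer and a straightforward pelleting assay, and that is the right choice here. Permeabilized MLV in this sort of buffer needs an additional 6.7 mM ATP or CTP when the aim is efficient DNA synthesis. You are measuring only sedimented capsid protein, so that requirement does not apply. Ribonucleotides also stabilize cores, and adding them would alter the very property you are comparing.

Divide a single preparation between the two temperatures, keeping melittin, incubation time and centrifugation identical. Take a starting sample, and include a deliberately disrupted sample to see how much capsid pellets without intact cores. Load known proportions of each fraction and keep the bands within the blot's linear range. After correcting for loading, divide pellet signal by input signal, and check that the remaining capsid is accounted for above the pellet.

Go ahead with 80 µM IP6 and no ribonucleotides, and report the fraction of capsid recovered at each temperature.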